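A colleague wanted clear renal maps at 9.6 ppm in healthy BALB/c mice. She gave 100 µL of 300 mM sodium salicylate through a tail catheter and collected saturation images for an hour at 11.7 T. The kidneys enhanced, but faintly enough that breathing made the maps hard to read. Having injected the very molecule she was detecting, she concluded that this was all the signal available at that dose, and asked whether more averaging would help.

Changing the agent is likely to help more than extra averaging. Injecting salicylate itself does not set the ceiling on salicylate contrast. Aspirin is silent until deacetylated, but blood and liver do that within minutes, and it appears to deliver more signal to the kidney. With equimolar aspirin DL-lysine, she can expect a steeper rise and around triple the contrast.

She should dissolve it in sterile water at 98 mg/mL just before use and inject 100 µL intravenously, after confirming tolerability of this high dose, roughly 240 mg/kg of aspirin. A B0 map, unsaturated images and baselines come first. She should alternate ±9.6 ppm for 60–70 minutes (6 µT, 3-second saturation, 10-second repetition time), covering the peak at 30–40 minutes. Contrast is 1 − saturated/unsaturated signal at +9.6 ppm, minus its baseline mean. A moving average of about 20 images reduces motion fluctuations, and muscle should stay nearly flat.

The size of the gain is thinly supported and its mechanism unproven, so she should verify it against her sodium salicylate curves.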